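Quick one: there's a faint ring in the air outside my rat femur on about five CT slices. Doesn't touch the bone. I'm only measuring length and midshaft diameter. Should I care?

No, it won't affect either measurement. It's almost certainly a ring artefact from a few detector pixels responding slightly differently from their neighbours, and since it doesn't touch the bone, there's no need to rescan.

If you segment automatically, just check that the ring isn't included in the bone mask. A fresh flat-field correction before your next session will usually get rid of it.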